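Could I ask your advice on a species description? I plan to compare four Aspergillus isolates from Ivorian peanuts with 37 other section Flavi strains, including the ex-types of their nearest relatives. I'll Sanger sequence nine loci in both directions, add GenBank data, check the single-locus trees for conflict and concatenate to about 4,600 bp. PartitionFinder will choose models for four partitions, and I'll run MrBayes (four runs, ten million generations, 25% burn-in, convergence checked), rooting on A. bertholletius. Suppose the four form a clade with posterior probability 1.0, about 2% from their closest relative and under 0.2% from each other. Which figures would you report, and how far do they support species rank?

Let me turn the distances into sites first. Over 4,600 bp, 2% is roughly 90 differences from the closest relative, while 0.2% is about nine among your isolates. That is at least a tenfold gap, and it is substantial for section Flavi, where some accepted species are very close. Including the ex-types also makes it unlikely that you have rediscovered a named neighbour.

What about the posterior of 1.0? Concatenation can give full support to a clade driven by one aberrant locus, but your single-locus comparison would expose that. If several unlinked loci recover the group and none strongly contradicts it, you meet the genealogical concordance criterion. A conserved locus such as ITS failing to resolve it would not count against you. Four isolates may understate variation within the species, but that variation would have to be many times larger to close this gap.

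I would report the posterior probability, the maximum distance within the clade and the minimum distance to its sister, as both percentages and site counts. Add the number of loci recovering the clade, diagnostic substitutions in benA and CaM, alignment length, informative sites, partition models and convergence statistics.

With concordant gene trees, these figures strongly support species rank. I would describe the four as a new species, adding the customary morphology, growth and extrolite data, a designated holotype and a registered name.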